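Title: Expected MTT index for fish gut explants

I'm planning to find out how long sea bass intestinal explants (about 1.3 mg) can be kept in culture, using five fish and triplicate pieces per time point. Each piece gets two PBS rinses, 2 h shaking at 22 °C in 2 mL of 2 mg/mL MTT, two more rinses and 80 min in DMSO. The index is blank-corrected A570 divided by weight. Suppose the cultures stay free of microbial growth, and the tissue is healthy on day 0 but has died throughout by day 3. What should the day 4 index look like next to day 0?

I'll start with where the colour comes from. MTT enters the tissue and is reduced to insoluble formazan, mainly using NADH and NADPH. Healthy explants keep regenerating these, whereas tissue dead for at least a day will have lost them through leakage and oxidation. Could anything else reduce the dye? Microbial growth is excluded, and the first rinses remove most soluble reductants. Residual protein thiols may contribute, but two hours at 22 °C should yield little beside living metabolism.

Next I follow the formazan. The later rinses remove unreacted dye and perhaps some loose stained cells, and DMSO should extract most of the product from such small pieces in 80 minutes. Anything left behind would trim the day 0 signal modestly. Then comes division by weight. Dead pieces may shed mucosa or swell, but even halving their weight would only double a small residual signal.

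I expect the day 4 index to be far below day 0, close to background though probably not zero, at roughly a tenth of the starting value or less. A deliberately killed explant processed alongside would define that floor, which a reagent blank alone does not.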